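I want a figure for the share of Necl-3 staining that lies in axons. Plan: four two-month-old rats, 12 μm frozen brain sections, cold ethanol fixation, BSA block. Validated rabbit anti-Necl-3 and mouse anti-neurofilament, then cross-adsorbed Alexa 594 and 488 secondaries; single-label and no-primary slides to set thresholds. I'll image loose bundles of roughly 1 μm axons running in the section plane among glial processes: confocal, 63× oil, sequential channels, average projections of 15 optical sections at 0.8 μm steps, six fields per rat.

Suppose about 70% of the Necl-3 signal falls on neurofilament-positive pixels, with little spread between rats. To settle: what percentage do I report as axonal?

The percentage depends on what a shared pixel represents. Fifteen optical sections at 0.8 μm steps span about 11 μm, essentially the whole tissue section, while each axon is only about 1 μm thick. Averaging discards depth, so a Necl-3-positive glial process several micrometres above or below an axon lands on the same pixels. Validated antibodies, sequential acquisition and single-label thresholds cannot prevent this, because both signals are real.

This would be negligible only if axons covered little of the projected field or glial processes carried almost no Necl-3, and the latter is the point being tested. As a rough illustration, if axons occupy 10% of each of ten independent depth layers, their projection covers about 65% of the field. Thresholding would alter that figure, but even entirely glial Necl-3 could give overlap near 70%. Close agreement between rats would not help, since similar geometry produces a similar bias.

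A second limit remains even within single planes. Necl-3 is a membrane protein, whereas neurofilament marks the axon's interior. With resolution of roughly 0.25 μm laterally and 0.7 μm axially, a tight mask can miss axonal membrane, while a generous one includes apposed glial membrane. That matters for axons this thin, and it means 70% is not even a strict upper bound.

No axonal percentage should be reported from these projections. The 70% describes projected overlap and probably overstates the axonal share, by an amount that needs measuring. Analyse the individual optical planes, or preferably acquire stacks at about 0.3 μm steps and measure Necl-3 intensity within three-dimensional axon masks. Add a glial marker, estimate chance overlap by shifting one channel within the bundles, and report the result per rat as axon-associated signal. Separating axonal membrane from tightly apposed glia would require immunoelectron microscopy or a comparably resolving method.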